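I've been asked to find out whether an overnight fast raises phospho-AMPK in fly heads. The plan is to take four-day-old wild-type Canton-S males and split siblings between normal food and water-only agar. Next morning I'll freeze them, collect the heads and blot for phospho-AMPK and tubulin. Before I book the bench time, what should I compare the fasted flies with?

Fed siblings are my first thought. Is there anything they would fail to account for?

I remember that this readout can mislead in knockdown work. Young males expressing a hairpin under nSyb-Gal4 have about twice the head phospho-AMPK of flies with the driver alone, or somewhat more, even when the hairpin has nothing to silence. If I were doing that experiment, I'd need the same driver expressing a non-targeting hairpin as my reference.

But that rise depends on Gal4 driving a construct, and my flies are plain Canton-S. Neither group expresses a transgene. They differ only in whether they get food, which is exactly what I'm asking about, so I have no extra cross to make.

I'll assign siblings to vials at random, transfer both groups at the same time and freeze them at the same hour. Separate vials will supply the replicates, with both conditions on every gel. Then I'll divide each phospho-AMPK band by its tubulin band, compare fasted with fed, and report a consistent increase as the response to fasting.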